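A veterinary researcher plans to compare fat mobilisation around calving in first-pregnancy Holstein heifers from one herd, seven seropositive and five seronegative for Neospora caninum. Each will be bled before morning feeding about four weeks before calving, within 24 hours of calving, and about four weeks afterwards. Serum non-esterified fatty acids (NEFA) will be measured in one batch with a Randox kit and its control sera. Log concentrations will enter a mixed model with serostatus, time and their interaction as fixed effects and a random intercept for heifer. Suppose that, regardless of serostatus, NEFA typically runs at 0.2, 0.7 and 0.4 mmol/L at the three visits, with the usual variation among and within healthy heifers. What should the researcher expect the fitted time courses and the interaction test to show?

Both groups share the same underlying course, so the true interaction is zero. Could one unusual heifer create one? A calving value twice the typical level would raise a five-animal geometric mean by only about 15%, and it would also increase the residual variance against which the difference is tested. Logging tames the skew, and the random intercept absorbs consistently high or low animals. Ordinary variation therefore leaves the false-positive risk near the nominal 5%.

The researcher should expect two roughly parallel, overlapping curves, rising about 3.5-fold from 0.2 to 0.7 mmol/L at calving and falling to about 0.4 afterwards, with a clear time effect and, most likely, a non-significant interaction.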